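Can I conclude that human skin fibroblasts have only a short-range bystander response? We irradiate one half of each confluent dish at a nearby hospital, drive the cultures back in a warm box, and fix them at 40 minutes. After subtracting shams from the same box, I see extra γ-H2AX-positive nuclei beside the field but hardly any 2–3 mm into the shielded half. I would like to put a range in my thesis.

Best answer: You cannot assign an undisturbed range yet, because the drive may have suppressed the distant response. It seems natural that shaking would deliver more signal to remote cells. Yet bystander cells appear to produce fresh signal themselves, helped by messengers such as ATP lingering over the monolayer. A car journey would tend to disperse those into the rest of the medium. Your shams shared the ride, but had no radiation-triggered messengers to disperse.

Ask to fix some cultures at the hospital. Leave them exactly where they were irradiated, warm and with no medium change, for the full 40 minutes. Drive another set as usual and fix it at 40 minutes too. Include shams in both sets.

Choose the 2–3 mm band in advance, work out the percentage of positive nuclei, and subtract each set's own sham. The stationary excess minus the driven excess estimates what transport costs you.

This effect has little direct evidence behind it and may differ in fibroblasts, so avoid applying any stock correction. If you cannot run the check, describe the journey in your thesis and call the values probable underestimates.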